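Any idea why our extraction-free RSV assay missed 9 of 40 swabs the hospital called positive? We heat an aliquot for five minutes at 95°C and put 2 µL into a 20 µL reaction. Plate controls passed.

My best bet is that the nine were weak positives. Your 2 µL may represent 10 to 25 times less specimen than an extracted test uses. Ask for the hospital's Ct values: misses mostly above 30 would fit.

The causes I'd consider, in order, are:

1. There is too little template. Try duplicate wells or 5 µL in a 50 µL reaction, since adding more to 20 µL can increase inhibition.
2. Mucus or transport medium is inhibiting the reaction, which clean plate controls won't reveal. Use an inhibitor-tolerant mix or proteinase K before heating, confirming that the heat fully inactivates it. Media containing guanidine need extraction.
3. RNA degraded during storage or heating. Use fresh aliquots or ones kept at -80°C, and chill immediately after heating.
4. Your primers or probe mismatch the strain, particularly if the misses share a subtype. Switch to an assay covering current RSV A and B.

To separate these, run the nine and a few detected samples as extracted RNA, neat heated sample and a 1:5 dilution. Spike control RNA into the reactions. A delayed spike that improves on dilution indicates inhibition. Rescue by extraction with a normal spike suggests low input or heat damage. If extracts stay negative, try a second assay to distinguish mismatch from RNA loss.

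If you control collection, try putting PCR-only swabs straight into water containing 0.4 mg/mL proteinase K. Unused tubes keep about two weeks at room temperature. Water allows more sample per reaction, and the enzyme probably curbs RNases in transit. Incubate unopened at 37°C for 30 minutes before heating. This SARS-CoV-2 method may not transfer to RSV, so validate it with paired swabs.

If weak positives explain it, keep extraction wherever a miss matters, as you're detecting only about 78%.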